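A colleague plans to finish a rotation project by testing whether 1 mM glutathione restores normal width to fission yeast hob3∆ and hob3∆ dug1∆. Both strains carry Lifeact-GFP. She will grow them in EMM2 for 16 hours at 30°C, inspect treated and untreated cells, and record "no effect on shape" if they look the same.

This plan could miss a real rescue. Glutathione narrows untagged hob3∆ dug1∆ to roughly wild-type width, but the tagged version shows no visible change, perhaps through masking or because inspection misses it. She should measure calcofluor-stained cells at the septum in untagged wild type and both untagged mutants. Narrowing requires loss of the degrading enzyme Dug1, and that loss alone corrects much of the defect, so each strain needs its own untreated control. She should base her verdict on untreated minus treated width in those cells.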